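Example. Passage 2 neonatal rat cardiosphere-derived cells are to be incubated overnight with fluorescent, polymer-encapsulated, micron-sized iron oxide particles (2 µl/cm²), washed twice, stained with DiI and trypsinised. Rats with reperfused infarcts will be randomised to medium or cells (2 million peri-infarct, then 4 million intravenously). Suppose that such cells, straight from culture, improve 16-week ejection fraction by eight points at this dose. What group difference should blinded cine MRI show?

Let's start with what cine MRI responds to. We trace the boundary between blood and myocardium at end diastole and end systole, then calculate the fraction of blood ejected. That measures cavity geometry, so we do not need the iron to remain inside living donor cells. If the cells did nothing, we might still see dark patches at 16 weeks, but the two groups would have much the same ejection fraction.

Could those patches create or hide a difference? Iron produces signal voids larger than the deposits themselves, and one near the endocardium could blur our contour or hint at the treatment group. To produce eight points in a ventricle holding roughly 600 µl, though, we would need to misplace about 50 µl at end systole alone. Local voids in the wall on a few slices are unlikely to do that, particularly when we can follow the border through neighbouring frames and slices.

Next we ask whether we are still injecting equally effective cells. Free iron can cause oxidative damage, and losing a large share of the cells or their secretory activity would shrink the benefit. Here, however, the iron oxide is enclosed in polymer and sits in endosomal compartments, releasing little iron. Overnight loading with such particles generally leaves viability and growth largely intact, while DiI staining and trypsinisation are also well tolerated. Nothing in these steps suggests a substantial loss of effective dose.

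We should therefore expect ejection fraction at 16 weeks to be about eight percentage points higher in the cell-treated rats than in the medium controls.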